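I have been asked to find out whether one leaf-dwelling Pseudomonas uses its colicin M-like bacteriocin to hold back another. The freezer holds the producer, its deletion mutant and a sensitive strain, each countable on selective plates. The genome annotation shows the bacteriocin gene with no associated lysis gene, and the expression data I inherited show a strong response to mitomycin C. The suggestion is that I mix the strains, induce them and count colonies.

Those transcripts only tell me that the gene is on. How would the protein get out? It probably stays inside the producers, so mitomycin C or UV could leave me with a false negative. Drying frees syringacin M, apparently from dying cells, so I should grow the strains together, dry them together and let the survivors regrow.

I will pair the sensitive strain 1:1 with producer or mutant at OD600 0.01, spotting 5 µL onto filter discs on King's B with a soft overlay containing 1 mM CaCl₂. After 16 hours at 28°C, the discs get 4 hours off the agar at about 33% humidity. Then they go, unrinsed, onto fresh plates until hour 48.

Drying kills bacteria by itself, so my measure must be log10(sensitive CFU with mutant / sensitive CFU with producer). I expect a positive value after regrowth and about zero on undried controls.

The support for this comes from one strain pair. If nothing happens, I will immunoblot cell-free disc washes for tagged bacteriocin before calling it inactive.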